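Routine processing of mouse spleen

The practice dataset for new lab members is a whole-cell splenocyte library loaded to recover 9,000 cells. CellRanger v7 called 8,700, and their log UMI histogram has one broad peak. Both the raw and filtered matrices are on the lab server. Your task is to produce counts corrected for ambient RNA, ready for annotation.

Use the automatic calls. SoupX's estimate can be inflated when surplus barcodes form a separate low-UMI peak, but these calls match loading and have no such peak. Forcing a cell number would gain nothing.

1. Cluster the filtered cells, so SoupX can identify where markers should be absent.
2. Supply the clusters and both matrices, because empty droplets define the ambient profile.
3. Run `autoEstCont` and read the estimate, since values far above 10% deserve investigation in whole cells.
4. If it is reasonable, run `adjustCounts` to subtract the background.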